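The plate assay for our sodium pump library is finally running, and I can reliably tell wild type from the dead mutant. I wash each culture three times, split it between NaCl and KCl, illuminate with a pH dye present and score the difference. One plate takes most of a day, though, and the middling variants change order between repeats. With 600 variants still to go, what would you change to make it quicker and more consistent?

I'd stop trying to rank everything in one pass. Screen all 600 once, sort them into dead, intermediate and wild-type-like or better, then retest the interesting ones from three independent cultures. Similar variants will always swap places.

- Grow, induce and wash in 96-well deep blocks, with fixed timing and 10 µM retinal. Process two to four together.
- Try two washes in unbuffered choline chloride, then dilute the concentrated cells into each salt. Check this against your current method on one plate.
- Match cell density and starting pH, since both affect the dye response. A small, known acid addition at the end lets you correct for each well's buffering.
- Score the initial slope over roughly the first minute of light, minus dark drift, because endpoints compress differences. Add 10 to 30 µM CCCP if you haven't, so proton entry isn't limiting.
- Scatter four wild-type and four dead controls across each plate and normalise to them.

First run a whole plate of wild type, which reveals uneven illumination and the smallest difference you can trust. If it's still too slow, screen in NaCl alone and save KCl for retests, unless altered selectivity is your goal. Photograph the pellets too, as pale ones flag poor expression or folding.

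In the retests, score each salt separately. KR2 can pump potassium weakly, so subtracting KCl may remove real activity. The evidence is mixed and your variants may differ, so check KCl against choline chloride at the same concentration, pH and residual sodium.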